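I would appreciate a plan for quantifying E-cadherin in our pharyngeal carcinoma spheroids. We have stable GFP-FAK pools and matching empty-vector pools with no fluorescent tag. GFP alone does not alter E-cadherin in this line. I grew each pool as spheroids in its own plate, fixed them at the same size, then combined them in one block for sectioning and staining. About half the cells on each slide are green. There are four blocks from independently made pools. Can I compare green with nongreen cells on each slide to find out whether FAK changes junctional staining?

Living cells that share junctions, matrix or medium can change one another's behavior. That is why nongreen cells in a partly transfected spheroid may carry much of a transgene's effect, and why using them as a reference can reverse a conclusion. Your two populations grew in different plates and met only after fixation. The nongreen cells were never exposed to the GFP-FAK cells, so go ahead with the comparison on each slide. It has the advantage that both groups went through exactly the same staining.

1. Acquire all images with the same settings, chosen so that the brightest junctions do not saturate. Select fields in the nuclear or transmitted-light channel so that E-cadherin brightness does not guide your choice.
2. Assign each spheroid to its group by GFP, then hide that channel from whoever outlines the junctions.
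3. Mark cells as interior or edge, since junctional staining can vary with position. Use sections cut at comparable depths.
4. Measure mean E-cadherin intensity along cell contacts with a line of fixed width, and subtract background.
5. Average the measurements within each spheroid, keeping the two positions apart. On each slide, subtract the mean of the nongreen spheroids from the mean of the green ones. If brightness varies between slides, express that difference as a percentage of the nongreen mean.
6. Average the slides from each block. Report the four block values with their mean and confidence interval for each position, because the independently made pools are your replicates.

A value consistently below zero means that GFP-FAK spheroids have less junctional E-cadherin than vector spheroids at that position, and a value above zero means that they have more. You need no additional cultures to answer this question.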